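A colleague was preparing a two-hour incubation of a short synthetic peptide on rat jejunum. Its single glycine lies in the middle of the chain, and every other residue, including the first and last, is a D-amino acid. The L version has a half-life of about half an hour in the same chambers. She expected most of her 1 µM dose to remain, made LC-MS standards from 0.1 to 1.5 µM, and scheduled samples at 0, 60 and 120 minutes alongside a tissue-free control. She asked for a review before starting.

Bath concentrations in these experiments reflect what is left after enzymatic cleavage, tissue uptake and adsorption to the chamber. Much of the cleavage comes from brush-border enzymes that work inward from a peptide's ends and strongly prefer L-residues.

An all-D peptide can still be trimmed when it ends in an unblocked glycine, which has no mirror-image form. In that case, one would provisionally allow only twice the L half-life and look for a different main fragment. Her peptide has a D-residue at each end, however, and its glycine is internal. That route is absent, so the twofold estimate does not apply and her expectation is reasonable.

She should proceed with the standards and times she chose. She can divide each concentration by the time-zero value to report the fraction remaining, then compare it with the tissue-free control to account for losses to the apparatus. Stability findings vary between laboratories, so she should confirm survival in the 120-minute sample she has already scheduled. The plan needs no changes.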